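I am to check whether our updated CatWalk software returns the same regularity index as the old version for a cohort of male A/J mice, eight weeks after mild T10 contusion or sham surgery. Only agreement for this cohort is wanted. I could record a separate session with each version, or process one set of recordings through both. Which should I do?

I have a single inbred stock and a score that presumes normal walking. A line's built-in peculiarities can pass for treatment effects or obscure them. Indeed, uninjured A/J mice score near 50% on regularity, which probably hides mild injury and is why an injury study would rely on girdle and four-paw support.

For that to mislead me, though, I would have to infer something about the spinal cord from the score. I am asking only whether two programs turn the same footfalls into the same number. A mouse that scores 50% in one should score 50% in the other, whatever made it walk that way.

Separate sessions would mix software differences with changes in walking. I'll keep regularity index, process identical recordings through both versions with matched settings, and examine the differences run by run.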